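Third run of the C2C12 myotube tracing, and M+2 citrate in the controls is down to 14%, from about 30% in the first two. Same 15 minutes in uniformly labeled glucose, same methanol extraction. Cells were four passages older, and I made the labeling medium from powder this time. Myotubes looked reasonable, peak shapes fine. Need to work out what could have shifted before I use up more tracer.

My best bet is unlabeled carbon in the powdered medium, so I'll read the formulation before using any more tracer. In order of likelihood:

1. The powder contains pyruvate or glucose. Even 1 mM pyruvate can substantially dilute labeled acetyl-CoA. If either is listed, I'll switch to a base lacking both. Any serum should be dialyzed.
2. I made it up differently. Powder usually needs bicarbonate added, 3.7 g/L for standard DMEM, and sometimes glutamine. I'll check those, the tracer calculation and the pH after equilibration against the old medium.
3. The older cells differentiated less well and oxidize less glucose. If the medium checks out, I'll compare fusion index or myosin heavy chain and thaw an earlier vial.

The quickest test is in the data I already have. Substantial M+0 glucose in leftover medium means diluted tracer. Normal M+3 in 3-phosphoglycerate or PEP with reduced M+3 pyruvate points to unlabeled pyruvate or lactate carryover. If pyruvate labeling is unchanged, the shift lies at PDH, competing fuels or a larger citrate pool, so I'll compare total citrate too.

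If that doesn't settle it, I'll run the original liquid medium against the powder on one batch of myotubes, three wells each, prewarmed and after a quick glucose-free rinse. Fifteen minutes is still on the rising part of the curve, so I'll stagger the wells to keep timing exact.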